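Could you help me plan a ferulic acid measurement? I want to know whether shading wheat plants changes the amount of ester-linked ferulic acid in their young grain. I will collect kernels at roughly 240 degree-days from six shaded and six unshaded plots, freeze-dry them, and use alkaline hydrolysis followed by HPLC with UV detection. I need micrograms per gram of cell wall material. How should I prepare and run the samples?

The usual first choice is to saponify the walls and measure the freed acid, and that is right for your experiment.

Young wheat needs extra care when ferulate is read from xylanase fragments by MALDI-TOF. There, isotopes of abundant acetylated oligomers fall at m/z 745 and 877, the masses assigned to feruloylated ones, so you would add acetylxylan esterase and compare digests. Your hydrolysis cleaves both kinds of ester, and your detector measures free ferulic acid after chromatography. Oligomer masses never enter the measurement.

1. Grind the dried kernels. Wash repeatedly with 80% ethanol, then acetone, to remove soluble phenolics.
2. Remove starch with alpha-amylase, then wash and dry the residue, so that differences in starch do not distort the wall mass.
3. Weigh 20 mg and add a known amount of an internal standard, such as o-coumaric acid.
4. Add 2 mL of degassed 2 M sodium hydroxide. Mix overnight at room temperature, under nitrogen and in darkness, to limit oxidation and isomerization.
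5. Acidify to pH 2 with hydrochloric acid and extract three times with ethyl acetate.
6. Dry the pooled extracts under nitrogen, dissolve in 1 mL of 50% methanol, and filter.
7. Separate on a C18 column with an acidified water and acetonitrile gradient, detecting at 320 nm. Include a reagent blank and ferulic acid calibrants containing the internal standard, and randomize the injection order.
8. Convert peak area ratios to concentrations in µg/mL. Multiply by the final volume in mL and divide by the residue mass in grams.
9. Average any technical repeats, then compare shaded with unshaded grain, treating each plot as one replicate.

Go ahead with the standard hydrolysis for all twelve plots, with no esterase step.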